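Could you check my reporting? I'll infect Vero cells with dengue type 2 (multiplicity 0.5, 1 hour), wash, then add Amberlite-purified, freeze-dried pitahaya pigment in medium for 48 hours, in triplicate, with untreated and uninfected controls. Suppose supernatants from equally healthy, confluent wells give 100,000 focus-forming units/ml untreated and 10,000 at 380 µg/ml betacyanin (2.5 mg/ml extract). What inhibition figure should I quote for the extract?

I start from the fact that yield-reduction assays are usually built around defined compounds that spare the cells and dilute away before titration, so I want to know whether this extract behaves similarly.

Could it simply be killing the Vero cells? A tenfold drop from cell loss would require obvious damage, and your wells are equally healthy and confluent. At 2.5 mg/ml, the extract should also add only roughly 10 mOsm or less, so I don't see toxicity explaining the result.

Could pigment carried into the titration distort the count? At these titres I would expect to count wells diluted roughly ten- to a thousandfold, and the inoculum is normally removed before overlay. Foci are then counted after washing and immunostaining, so colour won't interfere, and continued inhibition at those dilutions is unlikely to be large.

I would quote a 90% reduction in infectious dengue type 2 yield (1 log10) at 48 hours, calculated as 100 × (1 − 10,000/100,000), for 2.5 mg/ml extract containing 380 µg/ml betacyanin, added after infection. That figure belongs to the extract as a whole and holds whether it reduces virus production or inactivates released particles.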